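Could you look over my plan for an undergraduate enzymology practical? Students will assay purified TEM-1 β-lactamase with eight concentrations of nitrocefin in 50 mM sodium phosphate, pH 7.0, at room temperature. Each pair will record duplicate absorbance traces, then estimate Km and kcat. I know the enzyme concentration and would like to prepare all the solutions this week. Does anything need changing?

Keep your buffer and use the standard Michaelis–Menten analysis. Phosphate is a concern with KPC-2, which it inhibits competitively with a Ki near 7 mM, so that 50 mM inflates Km severalfold. That enzyme calls for dilute HEPES with NaCl. Yours is TEM-1, which phosphate barely affects, so there is no reason to reformulate.

Have students choose substrate concentrations on both sides of Km, take blank-corrected initial slopes and convert them to molar rates. They can then fit v = Vmax[S]/(Km + [S]), divide Vmax by enzyme concentration for kcat, and state their conditions.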